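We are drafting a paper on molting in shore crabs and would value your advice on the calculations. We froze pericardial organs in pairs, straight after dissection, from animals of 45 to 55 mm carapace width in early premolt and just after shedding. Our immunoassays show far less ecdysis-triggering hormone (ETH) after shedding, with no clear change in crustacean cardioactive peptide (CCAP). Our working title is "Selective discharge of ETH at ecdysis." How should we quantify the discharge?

Your present samples cannot support that title unless someone recorded each organ's anatomy before freezing. Most ETH lies on the anterior and posterior bars next to the branchiocardiac veins, and the ventral trunks contain very little. Near shedding, the organs are so delicate and hard to see that the bars readily stay in the crab. Expect such losses to be capable of imitating about 95% depletion. CCAP offers no protection, because it is spread across the whole organ and a useful control has to be lost along with ETH.

I would proceed in this order.

1. Prepare whole mounts labeled for both peptides, so that everyone dissecting knows which structures must come out.

2. Put most of your effort into certifying each organ before extraction. Record whether both bars are intact, and decide inclusion before any assay. A pair qualifies only if both members are complete. Publish the exclusions for each stage, and label amounts as per pair.

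3. Measure what damage does by assaying complete and intentionally trimmed organs from the same stage. If trimming matches your reported decline, unscored material cannot show depletion.

4. Replace the early premolt group with crabs on the verge of shedding, and compare them with crabs that have just emerged. Use 1 − (content after / content before) only for certified pairs. Immunostain additional organs to distinguish emptied terminals from missing ones.

5. Seek direct evidence in precisely staged hemolymph. ETH climbs during active ecdysis, reaches about 2 nM shortly before the crab is free, and subsides within two hours. Verify HPLC co-elution with synthetic ETH, because nonspecific material exaggerates titers.

6. Compare intact stores with circulating amount = concentration × hemolymph volume. At 2 nM, each milliliter carries 2 pmol. Because clearance is ignored, this tests only whether the stores are sufficient.

Whether stores actually decline at ecdysis is an open question. If you must submit now, change the title, report the amounts recovered, state that poorer recovery after shedding could explain them, and leave out any percentage discharged.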